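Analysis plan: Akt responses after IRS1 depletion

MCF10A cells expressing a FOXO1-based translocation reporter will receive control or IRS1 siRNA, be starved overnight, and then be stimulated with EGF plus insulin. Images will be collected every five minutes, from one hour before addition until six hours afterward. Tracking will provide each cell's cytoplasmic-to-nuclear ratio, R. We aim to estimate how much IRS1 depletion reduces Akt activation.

The primary endpoint will exclude the first hour. Under these conditions, early reporter export is partly independent of Akt, so peak height would overstate its contribution. Baseline subtraction cannot correct this, because the stimulus itself causes the extra export.

For each siRNA, we will include unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses. From population median changes from baseline, we will calculate f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t). We expect inhibited traces to rise briefly and then remain low. That transient will not disqualify a plate.

The provisional window is 90 to 360 minutes. Its start will be delayed if necessary until f stays near zero for both drugs in both groups. Each cell's score will be its median R within the window minus its median over the hour before stimulation. Dividing cells will be truncated 75 minutes before their mitotic drop in R.

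Inhibited cells must score near or below unstimulated cells. If vehicle traces bunch at a ceiling, we will repeat with less growth factor.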